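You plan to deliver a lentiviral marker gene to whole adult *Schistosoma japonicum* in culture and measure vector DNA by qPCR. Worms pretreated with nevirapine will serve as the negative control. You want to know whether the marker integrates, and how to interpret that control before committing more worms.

An undiminished signal need not mean failure. In intact *S. mansoni* larvae, nevirapine does not detectably lower it, although untreated larvae show integration. Check your adults against mammalian cells using identical stocks and PCR, and drop the worm drug control if only the cells respond.

Compare DNase-treated vector with a matched dose heated at 65°C for two hours, and sequence vector–genome junctions. Call the marker integrated when heating removes the signal and active vector yields junctions with the long terminal repeat's final CA directly meeting worm DNA.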